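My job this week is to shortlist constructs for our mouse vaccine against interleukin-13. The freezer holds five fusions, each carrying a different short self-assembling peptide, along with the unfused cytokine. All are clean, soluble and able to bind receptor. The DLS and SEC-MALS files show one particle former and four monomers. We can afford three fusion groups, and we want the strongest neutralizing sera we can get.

It is tempting to report one success and four failures. But those files describe dilute protein in buffer, and a fusion with no detectable assembly can still raise much better antibodies than plain antigen. Nobody requires a particle here, so all five stay eligible and I will keep the monomer fractions.

What else could separate them? I will immobilize receptor for surface plasmon resonance, inject each protein at 200 nM for two minutes, and watch fifteen minutes of dissociation, about six times each. Plotting ln(R/R0), the log fraction of starting response remaining, against time gives −koff as the slope for simple binding. A reproducibly shallower slope than the unfused cytokine's earns preference. So would longer popliteal node retention, comparing equally labeled proteins in opposite footpads through 72 hours. Stopping at 24 could mislead me.

Neither is an established predictor, so neither gets a veto. I will pick three different peptide types, monomers included, and match the unfused control's boundaries, dose and adjuvant. Neutralization, antigen titers and anti-scaffold titers will decide, and show whether my hints meant anything.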